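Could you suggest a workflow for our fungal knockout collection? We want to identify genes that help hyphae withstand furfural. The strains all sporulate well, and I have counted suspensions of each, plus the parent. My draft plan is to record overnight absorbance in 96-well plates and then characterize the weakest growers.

Put the whole collection on agar too, because a knockout with ordinary absorbance curves can still extend poorly on furfural plates. How commonly this happens is unknown. In each format, run untreated, moderate and strong doses calibrated on the parent, with three independent replicates. Follow colony radii for several days, fitting rates only after growth starts. Divide each knockout's treated/untreated rate ratio by the parent's, and look for values below one. Score germination, lag and growth individually. Eliminate a strain only when neither format shows reproducible sensitivity beyond parental variation.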